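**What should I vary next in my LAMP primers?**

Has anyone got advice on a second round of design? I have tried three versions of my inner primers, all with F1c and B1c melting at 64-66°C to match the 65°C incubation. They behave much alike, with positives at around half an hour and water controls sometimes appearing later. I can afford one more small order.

**Best answer:** Your versions all explore the same narrow range. Those segments fold back intramolecularly, which is probably why they can work with a much lower calculated Tm, often with better speed or less background. Remove 5′ bases from both at once, ordering four pairs with stem Tm near 57, 52, 47 and 40°C (about 17 down to 12 nt). Try every pair with replicate positives and water controls for 90 minutes. Prioritize clean controls, then speed. The evidence is limited, so verify your choice with about 20 negatives and serially diluted target.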